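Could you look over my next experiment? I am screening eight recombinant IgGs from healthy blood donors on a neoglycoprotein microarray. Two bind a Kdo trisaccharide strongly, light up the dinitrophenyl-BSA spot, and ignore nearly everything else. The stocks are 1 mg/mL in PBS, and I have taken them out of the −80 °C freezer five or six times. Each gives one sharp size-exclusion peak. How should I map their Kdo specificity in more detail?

First establish that the specificity is real. Both spots attract freeze-damaged IgG, and such damage can leave a size-exclusion peak looking perfect. Adding stabilizer to your current tubes cannot be counted on to undo it.

1. Express both clones again, together with an antibody against a known protein. Keep acid elution brief and finish with preparative size exclusion.
2. Measure concentrations and hold some of each unfrozen.
3. Mix the remainder 4:1 with 1 M trehalose before it ever freezes. This gives 0.2 M trehalose and 80% of the starting antibody concentration. A final 1% BSA also works, but complicates absorbance readings, chromatography and labeling.
4. Snap-freeze 20 µL portions, store them at −80 °C, and thaw each only once.
5. Array the unfrozen, stabilized and old samples at equal concentrations. Include the control both fresh and repeatedly frozen in PBS to reveal vulnerable spots.

If only the old stocks bind Kdo, drop that assignment. If fresh material binds and the identically purified control does not, test related glycans and confirm with an independent assay.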